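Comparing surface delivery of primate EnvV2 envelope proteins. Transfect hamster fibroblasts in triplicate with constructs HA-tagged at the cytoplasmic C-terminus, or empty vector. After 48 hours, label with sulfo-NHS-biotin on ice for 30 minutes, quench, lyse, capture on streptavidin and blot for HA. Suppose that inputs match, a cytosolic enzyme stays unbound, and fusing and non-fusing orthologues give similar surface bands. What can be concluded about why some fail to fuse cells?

Let's start with what a band in the streptavidin fraction means. Sulfo-NHS-biotin labels exposed amines on intact cells, and the ice largely stops endocytosis. Could we be seeing intracellular envelope from leaky cells? To fake equal delivery, leakage would have to supply much of the non-fusers' signal, and we would then expect to capture the cytosolic enzyme too. We don't, so with matched inputs we can reasonably read these bands as similar surface amounts.

Next, could the HA tag mislead us? Retroviral cytoplasmic tails can influence both trafficking and fusion, so that is a fair question. But the tag is only nine residues, sits across the membrane from the folding ectodomain, and is in the same position on every orthologue. To reverse our reading, it would have to selectively rescue proteins that otherwise never reach the surface, and bring them up to the level of the fusers. That is unlikely. If fusion was scored with untagged proteins, confirming the same pattern with the tagged ones would close the gap.

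We should also look at band size. A C-terminal tag marks both the uncleaved precursor and the cleaved transmembrane subunit, and a precursor can reach the surface while remaining unable to fuse. That wouldn't undermine the delivery result, but a difference in the proportion cleaved would be a useful clue to the defect.

So we can conclude that, in these cells, the non-fusing orthologues are expressed and reach the surface about as well as the fusing ones, and a gross delivery defect does not explain their failure. The problem most likely lies in what the delivered protein can do, such as proteolytic maturation, receptor binding, or the refolding that merges membranes. This experiment doesn't choose among those, so we would next examine cleavage and swap domains between fusing and non-fusing orthologues.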